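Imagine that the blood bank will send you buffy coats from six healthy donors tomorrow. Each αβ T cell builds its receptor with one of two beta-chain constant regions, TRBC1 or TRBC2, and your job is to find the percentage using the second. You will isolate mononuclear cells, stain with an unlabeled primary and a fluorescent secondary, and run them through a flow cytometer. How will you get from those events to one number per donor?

Most of you would pick any anti-TRBC2 antibody and read off the positive gate. But your answer would depend on the vial. With indirect staining, expect nearly two-thirds from JX1.1, less from SAM.2, sometimes barely over a third, and less again from KFN. Weak binding might explain this, or the conditions might favor certain clones. The evidence for that order is thin, and laboratories do not all agree, so you must test your own reagent.

Happily, nearly every healthy αβ T cell carries one chain, which gives you a way to check.

First, stain for both chains together, using JOVI.1 for TRBC1. Make sure the other antibodies do not weaken it, and that each secondary recognizes only its intended primary.

Second, gate live, single cells that are CD3-positive and TCRγδ-negative.

Third, plot one chain against the other for several donors. You should see two distinct clouds and very little in the double-negative or double-positive corners. A believable ratio is not enough.

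Fourth, if TRBC1 resolves well but the double-negative corner is crowded, suspect missed TRBC2+ cells. Compare reagents and keep whichever separates best. If you are stuck with one, try titrating and look again.

Fifth, divide the TRBC2+ count by all αβ T cells, double negatives included.

Would a fluorescence-minus-one control save you this trouble? No, it shows only background. Could you normalize to the single positives? Suppose a hundred cells include 36 with TRBC1 and 64 with TRBC2, and you detect just 39 of those 64. Dividing 39 by 75 gives 52%, still twelve points short.

Without a validated pair, you may report the TRBC1-negative fraction as inferred TRBC2, but only for healthy cells with two clean peaks. In patients, TRBC1 alone can show spurious dim subsets, and some tumors stain for neither chain. For tomorrow's donors, validate the dual stain and count directly.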